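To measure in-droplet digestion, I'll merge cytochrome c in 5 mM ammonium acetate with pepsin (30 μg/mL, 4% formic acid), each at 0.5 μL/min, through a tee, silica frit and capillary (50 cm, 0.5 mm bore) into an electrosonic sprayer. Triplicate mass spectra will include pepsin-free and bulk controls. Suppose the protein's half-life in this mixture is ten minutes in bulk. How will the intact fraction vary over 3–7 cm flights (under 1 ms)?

Digestion starts when the streams meet at the tee, so first work out how long they spend together before spraying. A 50 cm capillary with a 0.5 mm bore holds π × (0.25 mm)² × 500 mm, or about 98 μL. At a combined flow of 1 μL/min, the residence time is about 98 minutes, without counting the tee and frit.

That is nearly ten bulk half-lives in an acidic mixture where pepsin is active. Only roughly 0.1% of the cytochrome c will be intact when it reaches the sprayer. Even a large acceleration in the droplets would have almost no intact protein left to act on. The pepsin-free control will show intact protein, and a freshly mixed bulk sample will too, which could make the spray look remarkably effective. A bulk sample aged for 98 minutes would show essentially the same digestion as the spray.

To measure the droplet contribution, cut the time after mixing to seconds. For example, 5 cm of 50 μm bore tubing holds about 0.1 μL, giving six seconds and under 1% digestion, provided the tee and frit volumes are similarly small. Match the bulk control to that total residence time.

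As built, the intact fraction will be near zero and essentially flat from 3 to 7 cm, because the protein is digested in the capillary before any droplets form.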